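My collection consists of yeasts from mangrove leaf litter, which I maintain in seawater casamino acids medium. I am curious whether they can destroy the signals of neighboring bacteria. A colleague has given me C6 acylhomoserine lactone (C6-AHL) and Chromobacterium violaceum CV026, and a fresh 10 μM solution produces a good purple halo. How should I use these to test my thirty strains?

Take the yeasts out of their medium before they meet the signal. Incubation in seawater casamino acids medium can eliminate the halo on its own, so any organism grown there could look active. Your fresh solution does not test for this.

Once cultures are turbid, spin down 0.5 mL, remove the liquid completely and wash with phosphate-buffered saline (PBS). Add 0.5 mL PBS containing 10 μM C6-AHL, resuspend, and shake at 30°C for up to 24 hours. Give yeast-free PBS, with and without AHL, the same treatment. Make sure the pH ends below 7.5, then put equal supernatant volumes into wells in CV026 overlay plates. After a day at 30°C, count diminished halos only if the incubated AHL control is strongly colored.

This procedure was developed for marine isolates generally, so pilot the controls and a few yeasts first. Retest hits after 15 minutes at 100°C to look for adsorption or heat-stable activity, and confirm depletion by mass spectrometry. A negative remains inconclusive, because washing removes secreted enzymes and your yeasts may need more salt.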